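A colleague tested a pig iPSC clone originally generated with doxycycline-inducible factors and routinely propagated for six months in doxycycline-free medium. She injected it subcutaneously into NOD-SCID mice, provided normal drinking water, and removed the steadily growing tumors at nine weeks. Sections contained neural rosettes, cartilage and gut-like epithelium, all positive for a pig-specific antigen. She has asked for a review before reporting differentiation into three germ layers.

Cells that need induced factors to self-renew can keep that need inside a tumor and regress when doxycycline stops. Such lines call for growth to nearly 10 mm on the drug, followed by only about a week off it. This clone, however, had already propagated for six months without induction, so the ordinary assay was the right choice. The three tissues represent ectoderm, mesoderm and endoderm, and the antigen confirms their pig origin. She should report the result as planned, with no need to repeat it under doxycycline.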